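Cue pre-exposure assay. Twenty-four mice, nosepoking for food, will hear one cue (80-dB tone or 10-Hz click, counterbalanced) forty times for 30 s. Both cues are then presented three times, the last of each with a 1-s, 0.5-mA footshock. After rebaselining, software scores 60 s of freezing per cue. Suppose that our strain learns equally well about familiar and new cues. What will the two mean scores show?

I'll follow the freezing from the sound to the score. At the start, either sound can make a mouse orient or pause. Forty presentations should habituate that response to one cue, leaving the other relatively fresh. Each then gets two unreinforced presentations and one shock pairing, which by assumption produce equal learning. Some fear attaches to the chamber, but rebaselining should remove much of it, and the remainder lies under both scores. Some spreads between the sounds, which would draw the scores together.

What could survive to the test and favor one cue? I wonder about unlearned freezing to the less familiar sound, perhaps sensitized by the shock. To separate the means by ten percentage points, it would have to add six seconds of immobility per minute. Yet that sound has already been heard three times, 80 dB is moderate, and these mice are motivated to work for food. Novelty should mostly produce a brief orienting pause, so my rough estimate is an extra second or two. The tone and click might also differ in how alarming they are, but counterbalancing puts each equally often in both roles. I would balance shock order and test order too.

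Finally, the software turns low movement into freezing time. It drops pauses shorter than its minimum bout length, including many orienting responses, and it may count a mouse holding still at the food port as frozen. That could shift the absolute scores, but the same animal and threshold serve for both cues, so I see little room for it to create a gap.

I expect both cues to evoke freezing above baseline, with approximately equal means and a within-mouse difference near zero. Any excess for the newer cue should be only a few percentage points. The assay should show no appreciable latent inhibition.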